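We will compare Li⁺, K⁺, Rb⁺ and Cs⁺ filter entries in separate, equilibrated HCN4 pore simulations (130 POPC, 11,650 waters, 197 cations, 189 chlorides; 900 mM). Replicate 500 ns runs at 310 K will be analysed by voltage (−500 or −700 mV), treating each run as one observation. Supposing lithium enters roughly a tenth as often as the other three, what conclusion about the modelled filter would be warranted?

Let's imagine we reported that the filter disfavours lithium and were wrong, despite stable bilayers and agreeing replicates. What could every run have shared? Lithium binds lipid phosphates and carbonyls, and our box has no reservoir, so the membrane might have removed the ions we thought were available.

We can put numbers on that. If entry scales with concentration, a tenfold drop requires roughly 177 of our 197 cations to be bound, about 1.4 per lipid. A generous rough estimate is one lithium per two to four lipids, or 30–65 ions. That leaves around 600–750 mM free and reduces entry by at most about 1.5-fold. Bound lithium also makes the membrane positive, but the screening length is only about 0.3–0.4 nm, and protein separates the pore mouth from the lipids. Depletion therefore falls well short, as the bulk-water ion density in our trajectories should show.

We could also have mistaken the mechanism. Lithium might enter rarely because shedding water is costly, or because one tightly bound lithium discourages the next. Either could produce a large effect, but both are properties of the filter's interaction with lithium. Occupancy and coordination numbers would help separate them.

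So, if the gap holds at each voltage, we can conclude that the modelled filter admits lithium much less readily than potassium, rubidium or caesium, while discriminating little among those three at entry. The roughly tenfold difference applies to this force field, salt concentration and voltage range. It is not a permeability ratio, because entering does not guarantee passing through.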